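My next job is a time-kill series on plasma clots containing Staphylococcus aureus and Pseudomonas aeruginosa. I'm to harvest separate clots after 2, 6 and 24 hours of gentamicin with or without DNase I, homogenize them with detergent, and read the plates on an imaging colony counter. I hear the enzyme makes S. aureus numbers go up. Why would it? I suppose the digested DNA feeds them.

The increase itself is something to plan around, because it happens in these clots with or without antibiotic. My feeding idea is just a guess, though. What is known is that DNase I cuts extracellular DNA and lets single cells out of S. aureus clusters. That is the likeliest explanation, as the camera sees one colony whether one cell or ten founded it. Going from ten live cells per clump to two would cancel out an additional 80% kill. Such concealed killing hasn't been established, and S. aureus might truly do better as Pseudomonas declines.

So each time point needs four sets of clots: no treatment, DNase I, gentamicin, and both. I'll recover cells from the treatment liquid and rinses, wash off the drug, and include them in separate totals for each species. Totals will be per clot, since a clot that loses mass looks more heavily colonized per gram.

The curve for DNase I alone will show how far the counts move. It won't tell me why, even if I image the clots, and I mustn't subtract it, because I might be removing true growth.

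Wherever the combination's total is clearly under gentamicin's, I can call that a benefit, since splitting clumps can't reduce colonies. For level or higher totals, I need to see what goes onto the agar. I'll halve a washed homogenate from a clot given no enzyme, add DNase I to one tube and buffer to the other, and stop before the cells can multiply. Both then get microscopy and plating.

If clumps are scarce in both and the counts agree, I'll report the increase as probably real. If clumps survive, I'll try more vigorous dispersal. If they shrink while colonies increase, my processing undercounts. Then I'll start by trying a short digestion on washed samples from every arm and time, make sure it doesn't kill cells that are already separate, and draw the curves from suspensions with matching clump sizes.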